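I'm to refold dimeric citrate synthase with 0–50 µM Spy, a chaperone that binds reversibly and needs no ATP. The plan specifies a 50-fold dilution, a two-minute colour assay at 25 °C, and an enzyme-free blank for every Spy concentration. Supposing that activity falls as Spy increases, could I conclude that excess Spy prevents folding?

Background colour from the chaperone stock is covered by the matched blanks. What bothers me is giving every sample the same brief chance to respond, since a postponed response would be logged as a missing one. Toads watched for an hour can seem not to mind pesticide-treated ground that they shun over a full day.

My two minutes could be that hour. With GAPDH and trigger factor, bound subunits can be nearly folded, but rebinding delays assembly, so initial rates undercount more at higher chaperone levels. I can only suspect this for Spy, but I couldn't yet blame folding.

I'll follow the 50 µM sample every 10–15 seconds for 30–60 minutes with ample substrate, since such lags can outlast ten minutes. An assembly lag should shrink with less Spy, or with more enzyme at a fixed ratio. I'll record until the slopes stop rising, then calculate yields from each trace's steepest linear segment, blank-corrected and relative to equal native enzyme.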